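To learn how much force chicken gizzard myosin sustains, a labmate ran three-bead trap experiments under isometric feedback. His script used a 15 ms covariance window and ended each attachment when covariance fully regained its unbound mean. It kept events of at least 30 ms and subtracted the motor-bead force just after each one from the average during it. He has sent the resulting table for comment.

The subtraction is valid only if myosin has really let go when the baseline is read. In feedback recordings, covariance can recover fully for a few milliseconds in the middle of an attachment. The script would then subtract one loaded reading from another and report a strong, long attachment as shorter pieces, the early ones carrying little force. Any piece lasting 30 ms survives the filter.

He should go back to the unfiltered candidates and establish a baseline band from the mean and noise of long unbound periods nearby. Two candidates count as one attachment when they are less than two windows apart, here 30 ms, and motor-bead force never reenters that band between them. All other pairs stay separate.

He can then filter and recalculate each force, averaging from 2 ms after binding to 2 ms before the last detachment and subtracting the level once force has relaxed.

Whether gizzard myosin shares this behavior with cardiac myosin needs checking. He should overlay the joined events on the force trace and report the fraction merged.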